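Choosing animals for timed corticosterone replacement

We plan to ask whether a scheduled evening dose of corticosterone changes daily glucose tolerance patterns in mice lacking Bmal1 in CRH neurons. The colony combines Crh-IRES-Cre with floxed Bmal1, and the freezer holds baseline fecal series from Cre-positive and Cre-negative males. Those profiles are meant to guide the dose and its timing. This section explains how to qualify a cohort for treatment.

1. Enroll Crh(Cre/Cre); Bmal1(fl/fl) mice as the knockouts. With only one Cre copy, paraventricular CRH neurons keep BMAL1 and corticosterone cycles normally, so treatment would be replacing a rhythm that was never lost. Intercross Crh(Cre/+); Bmal1(fl/fl) parents and expect one pup in four to qualify.

2. Retype the archived animals and new litters for both Crh alleles. A record of "Cre-positive" leaves copy number unknown.

3. Include Crh(Cre/Cre); Bmal1(+/+) animals, which separate knock-in effects from Bmal1 loss. Abnormalities in them rule out this design.

4. Confirm deletion by CRH and BMAL1 co-staining in spare mice of each dosage, perfused a day after intraventricular colchicine. Reports are few and conflict between labs, so our own staining decides.

5. Establish baselines from three days of four-hour fecal bins in constant darkness, which removes the drive from light. Calculate daily amplitude per mouse as the mean at circadian times 10–18 over that at 22–6, taking 12 as subjective dusk. Check peak clustering by Rayleigh test before scheduling doses, since knockouts may peak at scattered times.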